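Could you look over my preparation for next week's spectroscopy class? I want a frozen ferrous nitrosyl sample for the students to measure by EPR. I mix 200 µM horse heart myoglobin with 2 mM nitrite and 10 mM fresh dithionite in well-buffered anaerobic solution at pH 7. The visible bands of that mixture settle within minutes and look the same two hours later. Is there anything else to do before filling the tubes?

Your preparation is ready to use. Concentrated nitrosyl samples need extra help when a protein keeps releasing NO and spends its few equivalents of reductant replacing it. An excess of NO donor then holds the ligand on the iron. You have fifty equivalents of dithionite, ferrous myoglobin binds NO very tightly, and your actual mixture is stable for hours. A donor or a longer incubation would serve no purpose.

1. Make the mixture as before, with fresh dithionite, and confirm that the pH stays near 7.
2. Wait until the visible bands settle into the nitrosyl pattern.
3. Transfer it to quartz tubes without admitting air, cap them, and freeze from the bottom upward to avoid cracking.
4. Record near 100 K, choosing a power at which the amplitude still grows with the square root of microwave power.
5. Have the students compare double integrals with a Cu-EDTA standard measured under the same conditions.

They should find roughly one spin per heme, with the line shape of a six-coordinate nitrosyl.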